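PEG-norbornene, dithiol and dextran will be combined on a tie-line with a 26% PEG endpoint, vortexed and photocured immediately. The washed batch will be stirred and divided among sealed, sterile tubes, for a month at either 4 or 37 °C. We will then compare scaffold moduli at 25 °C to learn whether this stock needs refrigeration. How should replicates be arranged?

Microbial growth in the warm tubes is the obvious fear, but they are sterile and sealed. More interesting is the use of an equilibrium figure for something set directly after mixing, when it may not have reached that composition. Microgels made this way follow overall PEG rather than the endpoint, probably through partial blending of the phases, so recipes ranked by endpoint can be misordered.

That error needs different recipes, or a conclusion resting on the nominal concentration. Here every tube comes from one cured batch. Its polymer content may be far from 26%, but both groups start alike, and the question concerns only this stock. Ordinary replication will do.

1. Fill eighteen tubes, keeping the slurry evenly suspended.
2. Randomly assign six to immediate measurement and six to each temperature.
3. Pack, anneal and measure one scaffold per tube in the same way.
4. Treat tubes as replicates, and report each group's change from baseline with a confidence interval.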